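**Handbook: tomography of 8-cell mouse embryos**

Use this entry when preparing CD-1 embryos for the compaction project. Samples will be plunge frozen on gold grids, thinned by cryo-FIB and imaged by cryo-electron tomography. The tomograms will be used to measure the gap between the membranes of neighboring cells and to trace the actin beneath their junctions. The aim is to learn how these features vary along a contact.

When a project needs many particles for a high-resolution lattice average, isolated blastomeres are the better sample. They vitrify in 2.33% each of DMSO and ethylene glycol, so the whole-embryo dose would be about triple their need. This project measures contacts between cells, which dissociation would destroy. The standard intact preparation therefore applies.

1. Keep each embryo whole and transfer it gently, so that neighboring membranes stay in place.
2. Incubate for 6 minutes in medium containing 3.5% each of DMSO and ethylene glycol. This introduces the cryoprotectants gradually.
3. Transfer to 7.5% of each for 3 minutes. An entire embryo is harder to vitrify than a lone cell, so the single-cell dose should not be substituted.
4. Place the embryos on grids, blot and plunge. Blotting removes surplus liquid that would slow cooling.
5. Mill manually, which suits these bulky samples, and position the lamellae across cell boundaries.
6. Exclude regions with crystalline ice, since it can distort membranes. Collect tilt series at the vitreous contacts.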